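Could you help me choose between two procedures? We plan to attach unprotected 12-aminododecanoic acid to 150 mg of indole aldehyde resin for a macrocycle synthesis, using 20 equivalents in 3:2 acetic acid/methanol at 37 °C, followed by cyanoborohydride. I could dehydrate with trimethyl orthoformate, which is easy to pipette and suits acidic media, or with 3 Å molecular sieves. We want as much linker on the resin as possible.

Most people would worry that acetic acid will protonate the amine, but with your twentyfold excess the condensation works in this solvent.

I would look harder at the fact that one of your options removes water by reacting with it. An additive reactive enough to destroy a by-product may also attack the starting materials, so a drier mixture need not give more product.

Here orthoformate might consume the amino acid's amine, or turn the resin's aldehyde into its acetal. Neither explanation is established. The practical finding, on limited evidence, is that orthoformate gives roughly a third of the loading that sieves do, though the gap may vary with chain length. For the convenience of a liquid, you could give up about two thirds of your material before the first coupling.

Choose the sieves, despite the acid, and use plenty. Dissolve the amino acid completely in 7.5 mL of glacial acetic acid, and add it to the resin and 5 g of 3 Å beads in 5 mL of anhydrous methanol. Shake horizontally for 18 hours at 37 °C. Decant the resin suspension, rinsing the sieves repeatedly with the same supernatant to recover trapped resin. Only then add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol. Stir for 18 hours at room temperature, vented in a fume hood because of hydrogen and possible HCN, and collect the liquids as cyanide waste.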